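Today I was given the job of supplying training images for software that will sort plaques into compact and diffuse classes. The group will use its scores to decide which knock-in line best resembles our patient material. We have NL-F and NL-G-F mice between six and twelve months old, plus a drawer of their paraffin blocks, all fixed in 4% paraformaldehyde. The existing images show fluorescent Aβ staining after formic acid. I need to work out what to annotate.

The usual approach would be to annotate the images we already have, but that could teach the software a fixation artefact. Paraformaldehyde (PFA) followed by formic acid can make knock-in plaques look diffuse and smear or hide Aβ38. Human plaques tolerate similar treatment, so we could reject a line over a difference that we created.

I therefore need new tissue in a fixative that gives solid plaques. I will use Bouin's for both lines, mixing saturated aqueous picric acid, 37% formaldehyde and glacial acetic acid at 15:5:1. The picric acid must stay wet because it is explosive dry. Davidson's is an alternative, but it has been tested only in NL-G-F.

After saline perfusion, I will drop each brain straight into roughly twenty volumes of fixative for a day at room temperature. For a few mice of each line, one hemisphere will go into PFA instead. Anyone wanting RNA needs separate tissue.

Processing will take an hour per bath through 70%, 80% and 90% ethanol, absolute ethanol three times and xylene three times. Then I will embed, cut at about 6 µm, dewax and give four minutes in 98% formic acid. Switching to citrate would not help, since it barely reveals Aβ42 in NL-G-F and the Aβ38 haze persists after PFA.

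I want an N-terminal Aβ stain and an Aβ38/Aβ42 double label, because Aβ42 alone might look reassuring either way. Adjacent sections will get thioflavin S without formic acid to verify the cores.

Before annotating anything, I will compare borders and Aβ38 within each hemisphere pair at fixed imaging settings. The evidence is only qualitative, so I have no correction factor for the old images. I will train on the Bouin's material and exclude fixative-dependent features from claims about genotype or species. Any diffuse scores from the drawer will be flagged as possibly artefactual.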